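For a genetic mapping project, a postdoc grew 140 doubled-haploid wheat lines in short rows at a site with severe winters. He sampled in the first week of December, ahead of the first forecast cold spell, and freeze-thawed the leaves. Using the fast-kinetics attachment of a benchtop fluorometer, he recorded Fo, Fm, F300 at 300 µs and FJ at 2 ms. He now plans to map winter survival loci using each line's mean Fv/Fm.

Sampling ahead of the cold spell means that these plants had barely met frost. Fluorescence at that stage tracks survival weakly, whichever instrument records it, so even a convincing locus might concern only early leaf tolerance. Adding lines would not repair this.

The main correction is to return in late winter, after weeks of freezing weather and before growth restarts. He should take about ten visibly undamaged leaves per line and repeat the freeze-thaw assay. Choosing intact leaves does not cancel the benefit of waiting.

He should also replace Fv/Fm, a less consistent predictor. With VJ = (FJ−Fo)/(Fm−Fo) and Mo = 4(F300−Fo)/(Fm−Fo), the better traits are trapping, TR = Fo(1−Fo/Fm), electron transport, TR(1−VJ), and reaction-center densities, RC = TR×VJ/Mo and RC×Fm/Fo. Larger values point to hardier lines.

Before mapping, he should correlate each trait with dissipation, Fo−TR, across line means within one date. Every coefficient should be negative, and otherwise he should resample later. Because this rule was worked out in hindsight, he should also check the extreme lines with whole-plant regrowth tests.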